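A cell biologist would naturally assume that a stained cell which divides on time is behaving normally. Yet SiR-actin, used to outline the skeleton of live HeLa cells, can raise blebs and actin clumps without noticeably delaying division, probably because it stabilises the filaments that it labels.

A bacteriologist might similarly trust that adding unlabelled metal simply reveals how fast cells export a metal isotope. Near growth-inhibiting doses, the addition can slow the label's departure, possibly by impairing the cells or diluting their tracer. In both examples the process carries on, which disguises the fact that the measurement has altered it.

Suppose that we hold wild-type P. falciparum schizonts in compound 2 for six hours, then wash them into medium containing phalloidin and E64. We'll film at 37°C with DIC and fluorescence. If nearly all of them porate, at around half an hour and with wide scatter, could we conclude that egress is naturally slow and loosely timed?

We would be calling a value natural when every cell had met an agent that acts on the pathway. Reaching the end of a process says little about whether the journey was disturbed. E64 corresponds to the stain and the added metal, and successful poration offers the same false comfort as punctual division.

E64 does more than stop host cell rupture. It can roughly double the time to vacuole rupture and poration, broaden their spread, and obscure differences between lines. So both the slowness and the scatter might be our own work. The cause is unknown, and other laboratories' results are mixed, which means that we must check, and can't simply halve our numbers.

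Split the culture at washout. Film the main arm without E64, beginning within 4.5 minutes, and set the recording window from a 30-minute pilot. Expect most ruptures at 7–21 minutes. Give the other arm E64. If its cells porate after the untreated ones have already burst, the drug has delayed them, since poration normally comes first. Report natural timing from the untreated arm alone.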